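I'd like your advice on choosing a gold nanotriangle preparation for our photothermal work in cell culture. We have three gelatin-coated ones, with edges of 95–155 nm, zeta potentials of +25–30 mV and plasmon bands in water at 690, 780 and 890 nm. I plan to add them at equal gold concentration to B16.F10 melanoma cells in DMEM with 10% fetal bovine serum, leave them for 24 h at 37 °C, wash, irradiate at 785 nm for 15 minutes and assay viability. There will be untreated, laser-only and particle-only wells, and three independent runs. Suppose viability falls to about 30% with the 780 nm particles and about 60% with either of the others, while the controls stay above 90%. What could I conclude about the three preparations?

I'll follow the gold, which starts equal in every well. In medium, serum proteins will coat the particles and probably cancel their positive charge, and salt could then aggregate them. But gelatin and adsorbed protein provide steric protection, so I expect modest red shifts, roughly tens of nanometres at most. Reordering bands about 100 nm apart would take much more, and heavy aggregation would tend to blur the differences between preparations.

Over 24 hours, some gold stays suspended, some settles and some enters cells, where crowding in endosomes can broaden the bands. Washing discards the loose fraction, so the retained doses need not be equal. Could that explain the winner? With the same coating, similar charges and a modest size range, I would not expect the middle preparation to be retained much better than both neighbours, whereas its match to 785 nm readily predicts this pattern.

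The retained gold then turns light into heat, and the assay counts surviving cells. Residual particles could affect an optical readout, but the particle-only wells argue against much interference or dark toxicity, and the laser-only wells exclude appreciable damage from light alone.

I would conclude that all three produce light-dependent killing and that the 780 nm preparation is the most effective per amount of gold added under these conditions, with about 70% loss of viability against 40%. I would choose it for your 785 nm laser. Resonance matching is the likeliest explanation, although claiming greater efficiency per internalised particle would require measuring cell-associated gold.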